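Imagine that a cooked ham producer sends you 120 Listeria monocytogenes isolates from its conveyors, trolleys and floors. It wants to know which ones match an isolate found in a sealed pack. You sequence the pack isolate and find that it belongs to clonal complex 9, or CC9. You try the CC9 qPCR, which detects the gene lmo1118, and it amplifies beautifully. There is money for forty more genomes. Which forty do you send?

Most of you would choose only positives. Yet lmo1118 can disappear from otherwise near-identical members of a clone, so you could throw away real matches. Make each negative show you what it is. Test it for the producer's other complexes, commonest first, and remove it only when one assay is clearly positive. Define "clearly" with your own controls at similar DNA concentrations, setting the cycle cutoff just above the early true positives. Confirm the species of whatever stays unnamed, and sequence those alongside a spread of CC9 positives. Then let genome-wide distance decide.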